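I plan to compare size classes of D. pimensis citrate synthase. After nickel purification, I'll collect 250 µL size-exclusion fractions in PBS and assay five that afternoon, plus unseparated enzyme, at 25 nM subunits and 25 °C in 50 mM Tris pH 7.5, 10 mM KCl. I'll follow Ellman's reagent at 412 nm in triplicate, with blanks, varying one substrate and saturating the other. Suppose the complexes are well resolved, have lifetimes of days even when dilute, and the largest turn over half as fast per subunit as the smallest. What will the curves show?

The enzyme first passes from the column into fractions and then into a dilute assay. Re-equilibration could erase the size differences, but lifetimes of days allow little exchange in an afternoon. Matching subunit concentrations then makes the rates directly comparable.

PBS travels with each fraction, and more accompanies the dilute ones. Salt can affect citrate synthase, but micromolar fractions diluted to 25 nM contribute only a few millimolar, roughly, which is unlikely to create or conceal a twofold difference. Equalising the PBS volume removes the issue.

Each turnover then releases one CoA, which reacts with Ellman's reagent to give one yellow thiolate. Protein thiols contribute negligible colour at this concentration. At an illustrative ten turnovers per second, absorbance rises by roughly 0.2 per minute in a 1 cm path. That is readily measured, although the lowest substrate concentrations require early slopes.

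The curves should therefore show saturation with either substrate, with the largest complexes levelling off at about half the per-subunit rate of the smallest. Intermediate fractions will probably lie between them, and unseparated enzyme should approximate the average weighted by each class's share of subunits. Half-saturation concentrations need not differ, and if they are equal, the twofold gap will hold throughout the curves.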